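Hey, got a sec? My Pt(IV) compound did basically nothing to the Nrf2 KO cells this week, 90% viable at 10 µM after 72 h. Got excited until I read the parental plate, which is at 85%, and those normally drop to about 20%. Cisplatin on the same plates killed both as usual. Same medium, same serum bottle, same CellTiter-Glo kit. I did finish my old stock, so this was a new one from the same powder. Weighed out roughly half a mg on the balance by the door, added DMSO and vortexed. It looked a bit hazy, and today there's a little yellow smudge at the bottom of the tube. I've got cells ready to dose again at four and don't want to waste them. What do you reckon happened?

I reckon your new stock is underdosed. The haze and yellow smudge look like undissolved compound, and half a milligram is unreliable on most balances. Cisplatin worked, so the cells and assay are fine, but this run says nothing about Nrf2.

Before four, weigh 2 to 3 mg on an analytical balance and dissolve it in fresh, dry DMSO, no stronger than your old stock. Sonicate until clear, protected from light, then spin and check there's no pellet. If there is, dilute further, keeping final DMSO matched and at most 0.5%.

Dose both lines with cisplatin alongside, expecting parentals back near 20%. If it won't clear, reseed for tomorrow and check the powder by HPLC. Keep the hazy tube, since measuring platinum in its supernatant would confirm the underdosing.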